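Seeing mTOR inhibitors strip the AP-5 complex from HeLa lysosomes, I might hastily decide that its recruitment needs mTORC1 kinase activity. But starvation also silences that kinase, and it increases recruitment. The difference may be that drugged mTORC1 stays on the lysosome, in the way, while starved cells release it.

Fly wings offer another pair of unequal off switches. Knock down the JAK/STAT receptor in one region, and excess ligand reaches adjacent cells. Use a tailless receptor, and the ligand is held locally. In both systems, I need to know what the silent component still binds.

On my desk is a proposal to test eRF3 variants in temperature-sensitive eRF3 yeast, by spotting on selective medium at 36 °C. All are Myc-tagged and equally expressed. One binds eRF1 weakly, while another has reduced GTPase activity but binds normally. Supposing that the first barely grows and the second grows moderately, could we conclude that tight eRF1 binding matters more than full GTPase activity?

Our silent component is the host's eRF3. It could retain eRF1 as the tailless receptor retains ligand, shutting out a newcomer as mTORC1 possibly does. That would selectively handicap the weak binder and might even reverse our ranking. The fly experiment benefits from its trap, whereas ours would need it removed.

So we couldn't draw that conclusion yet. Competition from a heat-inactivated resident is only inferred, and reports conflict, which makes a direct comparison necessary. I'll ask for both plasmids and wild type to be shuffled into an eRF3 deletion strain, with loss of the covering protein confirmed by blot, and spotted at 36 °C again. If only the weak binder improves, competition is likely. If either worsens, the resident may have been helping, as can happen with self-assembling proteins. We'll take our ranking from the deletion strain.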